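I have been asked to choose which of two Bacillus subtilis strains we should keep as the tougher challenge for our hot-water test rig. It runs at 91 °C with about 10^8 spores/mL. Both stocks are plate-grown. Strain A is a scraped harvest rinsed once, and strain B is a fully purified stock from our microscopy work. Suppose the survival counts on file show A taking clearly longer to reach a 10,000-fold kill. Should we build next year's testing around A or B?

Before ranking the strains, I need to deal with their unequal cleanup. At this density and temperature, crude plate-grown spores die more slowly than purified spores from the same harvest. A could therefore look tougher without being the tougher strain. Why purification lowers resistance is unknown, and there is no established factor that I could use to correct the old counts. Measuring core water or calcium dipicolinate won't rescue them, since resistance can differ while those match.

What matters most is comparing the strains at equal cleanup. Here is my plan.

1. I will grow two independent plate harvests of each strain under the same conditions.
2. I will split each harvest into a once-rinsed portion and a fully purified portion, writing down both procedures.
3. I will match preheating, storage time and starting viable counts, so the rinsed portions must wait for their purified partners.
4. I will heat the pairs in the rig's water at 91 °C, cooling and plating timed samples until survival falls below one in 10,000.
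5. I will plot log10(survivors/starting count) and read where each curve crosses −4. Curves can bend, so multiplying the first tenfold kill time by four won't do.

I should book several days for the curves and about another week for purification.

If A outlasts B at equal cleanup by more than replicate variation, it earns the job. If the gap disappears, the files give me no reason to prefer it. If the harvests disagree, I will work from the slower curve while testing more.

I won't choose from the existing counts. I will take whichever strain dies more slowly in the preparation we will actually use. As a first approach, I will fix that cleanup in our protocol, set the hold from the slowest relevant curve, and verify it in the rig.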